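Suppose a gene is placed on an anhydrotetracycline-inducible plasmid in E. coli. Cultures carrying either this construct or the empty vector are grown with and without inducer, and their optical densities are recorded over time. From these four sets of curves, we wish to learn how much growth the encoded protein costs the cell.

Optical density roughly tracks biomass, so doublings after induction are D = log2(final OD / OD at induction). Define ΔD = D(induced) − D(uninduced).

Let V be the doublings lost by inducing the vector alone, and P the further loss from the protein. Then ΔD(empty) = −V and ΔD(construct) = −V − P. The construct alone therefore overstates the cost, and subtraction gives P = ΔD(empty) − ΔD(construct).

However, a protein can only suppress growth that remains. Induction at inoculation can make V large, squeezing P into the noise. Plasmid-free cells cannot estimate V, because that loss requires the vector. We must therefore bring V near zero experimentally.

Grow at least three independent cultures per plasmid to OD600 0.5, split them between 0.2 µg/mL inducer and solvent, and evaluate D at a preset time, such as two hours. Arrest remains visible, although mild effects may not.

The value 0.5 is empirical and thinly supported. Verify that the empty-vector curves coincide. Otherwise, reduce or delay the dose and confirm expression.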